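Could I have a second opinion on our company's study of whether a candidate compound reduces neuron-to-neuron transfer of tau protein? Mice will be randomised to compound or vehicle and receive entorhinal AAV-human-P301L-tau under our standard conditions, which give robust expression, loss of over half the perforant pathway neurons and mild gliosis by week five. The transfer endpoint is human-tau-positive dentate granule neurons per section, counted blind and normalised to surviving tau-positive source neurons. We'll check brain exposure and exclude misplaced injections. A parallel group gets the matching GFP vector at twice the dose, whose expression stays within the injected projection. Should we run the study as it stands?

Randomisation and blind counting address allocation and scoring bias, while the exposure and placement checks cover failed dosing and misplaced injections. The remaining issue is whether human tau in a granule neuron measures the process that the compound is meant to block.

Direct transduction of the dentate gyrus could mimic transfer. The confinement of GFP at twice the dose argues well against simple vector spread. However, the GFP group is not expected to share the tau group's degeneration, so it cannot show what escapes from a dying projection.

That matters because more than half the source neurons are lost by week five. Is tau the only thing that could escape? Vector particles may also travel to the terminals, stay contained while those are intact, and be released as they disintegrate. Granule cells could then be transduced and make their own human tau. This route is unproven, but it could inflate or even explain the whole count, and doubling a harmless vector never tests it.

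The other safeguards would not notice. Placement would be correct, and blinded counters would see real human tau. A compound that merely protected axons could reduce vector release and look like a transfer inhibitor, with normalisation to survivors exaggerating the benefit.

The study should not run as it stands. First co-inject GFP vector with the toxic tau dose, against GFP alone at equal total particles, and probe granule cells for transgene RNA by in situ hybridisation. Downstream GFP would indicate nonspecific spread, and RNA would point to local synthesis. Use this endpoint for the compound only if tau appears in granule cells without either.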